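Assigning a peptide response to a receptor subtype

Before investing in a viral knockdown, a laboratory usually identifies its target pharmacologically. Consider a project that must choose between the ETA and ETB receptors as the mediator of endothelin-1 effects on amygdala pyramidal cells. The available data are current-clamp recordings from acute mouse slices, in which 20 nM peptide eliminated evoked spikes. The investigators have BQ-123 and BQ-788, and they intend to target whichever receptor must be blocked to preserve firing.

Receptor assignment requires an agonist concentration that spares the vasculature. Vessels in acute slices remain contractile, and endothelin-1 at 1 nM or above narrows them, destabilizes recordings and extinguishes spiking. An antagonist could preserve firing at 20 nM simply by preventing constriction, which might direct the knockdown at the wrong receptor. Vehicle produces no constriction and so cannot expose the error. The response must first be established again at a much lower dose.

1. Dilute the peptide serially to 100 nM. Prepare 50, 100 and 200 pM baths by adding 25, 50 and 100 µL, respectively, per 50 mL.
2. Test each bath on a new slice, imaging a large vessel beside the recording site before and throughout exposure. Narrowing or tissue displacement calls for a lower dose.
3. Adopt the highest concentration at which vessels are unaffected and series resistance remains within 15% of baseline for 30 minutes. This is the decisive step. The answer should lie near 200 pM, and a modest response is no reason to enter the vasoactive range.
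4. Determine firing frequency and threshold current using 500 ms steps from 0 to 500 pA, with time-matched vehicle recordings. The expected inhibition is partial, and sufficient current should still elicit spikes.
5. Repeat at that dose with 1 nM BQ-123 to block ETA, and separately with 2 nM BQ-788 to block ETB. Test each blocker alone as well, since BQ-788 can raise firing by itself.
6. Select the target from these data, and test whether knockdown removes the response at the same agonist dose.

ETB is the expected mediator in the basolateral amygdala, although other regions may differ in receptor and direction of effect. The concentration limit has only slender, largely qualitative support, and the interval between 200 pM and 1 nM is uncharacterized. Vessel imaging is therefore needed in each new preparation.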